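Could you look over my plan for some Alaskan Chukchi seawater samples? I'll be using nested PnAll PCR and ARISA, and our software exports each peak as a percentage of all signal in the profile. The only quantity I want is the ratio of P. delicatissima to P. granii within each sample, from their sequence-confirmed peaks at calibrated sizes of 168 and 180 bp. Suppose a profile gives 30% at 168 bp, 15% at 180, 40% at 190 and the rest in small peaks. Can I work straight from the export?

Yes, you can use the exported percentages as they are.

All-peak percentages cause trouble when they are presented as proportions of Pseudo-nitzschia, or when every peak is counted as a species. In nested PnAll profiles from Alaskan waters, the common 190 bp peak is Fragilariopsis oceanica. It adds a false species to such a count and makes each true species' share smaller. You, however, want only the ratio of two confirmed peaks in the same sample. Both shrink by exactly the same factor, so the ratio is untouched.

If D is the P. delicatissima signal, G is the P. granii signal and S is the total, then (D/S) ÷ (G/S) = D/G. Whatever else contributes to S cancels.

Here is how I would proceed.

1. Take the 168 and 180 bp entries from each profile, using your calibrated sizes. Your sequencing has already supplied the identities you need.
2. Make sure both percentages come from the same profile, so that they share a denominator. Keep the full exported precision until the end.
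3. Divide the 168 bp percentage by the 180 bp percentage. Your example gives 30 ÷ 15 = 2. Removing the 190 bp signal first would turn those shares into 50% and 25%, which also gives 2.
4. Where there is no P. granii peak, record it as not detected and leave the ratio undefined, since you cannot divide by zero.
5. Describe the result as a ratio of amplified ITS1 signal, because peak shares reflect amplified copies and are not cell counts.
6. Compare those ratios between samples as you normally would. The F. oceanica share can vary from one station to the next, but it cancels separately within each one.

You have no need to identify the small peaks or rebuild the denominator for this question. Go ahead and calculate the ratios directly from the export.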